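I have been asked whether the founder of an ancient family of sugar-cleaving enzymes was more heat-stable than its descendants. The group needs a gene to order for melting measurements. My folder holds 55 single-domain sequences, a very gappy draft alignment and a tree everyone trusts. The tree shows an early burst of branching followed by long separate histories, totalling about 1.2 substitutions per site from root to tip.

Most people would first feed that tree to PAGAN. With such divergent, gappy sequences, however, doing so can worsen the root, and I could end up melting an artefact. I'll use MAFFT L-INS-i (`--localpair --maxiterate 1000`), usually better this deep, alongside PRANK, which does benefit from the tree. I'll reconstruct both untrimmed alignments on our tree, using marginal inference and likelihood-based indels. An overlong ancestor would suggest homologous residues split across columns. The support is only from simulations, so if the two roots differ, I'll measure both before claiming anything about stability.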